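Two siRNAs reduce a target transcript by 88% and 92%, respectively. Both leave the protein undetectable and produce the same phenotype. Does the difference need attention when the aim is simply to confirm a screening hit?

No, the difference needs no attention. The remaining transcript is 12% versus 8%, or about 0.6 of a qPCR cycle, which is unremarkable for two different siRNAs. Both remove detectable protein and give the same phenotype, which is the agreement you were looking for.

Provided they target separate sequences and your non-targeting control lacks the phenotype, I'd call the hit confirmed, report both values and move on. If the gene later becomes the focus of a study, rescue with an siRNA-resistant cDNA is the strongest next test.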